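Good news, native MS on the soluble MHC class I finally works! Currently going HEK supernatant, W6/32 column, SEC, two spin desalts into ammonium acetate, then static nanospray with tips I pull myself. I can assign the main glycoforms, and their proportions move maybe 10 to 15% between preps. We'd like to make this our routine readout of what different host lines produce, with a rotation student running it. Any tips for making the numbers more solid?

For a routine readout, I'd switch to denaturing LC-MS of the heavy chain and keep native MS for checking assembly. That removes hand-pulled tips and spin desalts, the steps hardest to hand over. Unless yours is a single-chain construct, it also removes the bound peptides whose masses blur the glycoforms. Try about 1 µg, reduced, on a C4 column with an acetonitrile gradient in 0.1% formic acid.

First, find where your 10 to 15% comes from. Spray one sample from three tips, desalt three aliquots separately, and purify one supernatant three times. Tip scatter points to the spray, and desalt scatter to adducts or losses. If purification adds variation, pool the whole SEC peak, since larger glycoforms elute earlier. If all are tight, look to the cultures and standardize medium, density, harvest day and viability, as dying cells release sialidases.

W6/32 is conformation-dependent, so it could consistently miss underglycosylated molecules if they fold poorly, even though it doesn't bind the glycan. To check, split two harvests of a tagged construct per host between W6/32 and tag capture, both followed by SEC. If they disagree beyond prep scatter, use the tag routinely. Without that check, report results as W6/32-reactive material.

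Give the student single-use aliquots of one reference prep to run every session, and lock the source and deconvolution settings. Compare at least three independent cultures per host in randomized order. If you stay native, also fix the protein concentration and keep activation gentle to preserve sialic acids.

Cross-check each host once by released-glycan HILIC with fluorescence detection, which is also the fallback if spectra get crowded. Include untransfected supernatant from human hosts, because W6/32 captures their own HLA too.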